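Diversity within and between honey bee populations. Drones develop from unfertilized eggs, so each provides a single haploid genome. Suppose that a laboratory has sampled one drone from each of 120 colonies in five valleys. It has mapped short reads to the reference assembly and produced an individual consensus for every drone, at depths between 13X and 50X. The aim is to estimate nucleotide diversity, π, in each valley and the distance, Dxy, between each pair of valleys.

Base the estimates on drones sequenced deeply enough that genetic distance has stopped climbing with depth, and tolerate their missing calls. Shallower genomes understate differences, probably because divergent reads map poorly and callers favor the reference allele.

First mask unreliable calls in each drone. Define pairwise distance as the number of differences divided by the number of sites called in both drones, invariant sites included. Next, plot each drone's distance to the reference, and to a fixed panel similarly related to every valley, against its depth. The start of the plateau sets the threshold. Above it, within-valley averages give π and between-valley averages give Dxy. A valley with fewer than two qualifying drones receives only a relative value: its π divided by that of depth-matched drones from one well-sampled valley, over the same regions.

Restricting the analysis to sites called in nearly every drone is a poor substitute. Each added genome gives a variable site another chance to fail, so the surviving sequence is unusually conserved and reference-like. If per-site π falls as such a filter tightens, the filter is selectively removing variation.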